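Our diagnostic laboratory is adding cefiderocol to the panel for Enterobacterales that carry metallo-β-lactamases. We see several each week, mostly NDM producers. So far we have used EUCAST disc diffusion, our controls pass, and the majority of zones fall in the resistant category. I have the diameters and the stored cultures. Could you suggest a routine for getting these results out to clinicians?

Let the disc release only susceptible results outside the area of technical uncertainty (ATU). Everything else should read "pending", including zones below the ATU. In these organisms, most apparently resistant isolates can prove susceptible, even when controls pass, so retesting just the ATU could deny patients a useful drug.

Decide pending results by microdilution in iron-depleted, cation-adjusted Mueller-Hinton broth, or a validated kit checked against EUCAST's warnings. Incubate 5 × 10⁵ CFU/mL at 35 ± 1°C in air for 18 ± 2 hours. Read the first well showing a button below 1 mm or faint haze, unless the kit specifies otherwise. Report ≤2 mg/L as susceptible, subject to your current table. Since most of your discs would need confirming, I would make broth the primary test.

The size of the error is poorly established across disc and agar brands, so run your stored cultures both ways. Trust small zones only if categories agree for at least 90% of isolates and discs call no more than 3% of broth-susceptible isolates resistant.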